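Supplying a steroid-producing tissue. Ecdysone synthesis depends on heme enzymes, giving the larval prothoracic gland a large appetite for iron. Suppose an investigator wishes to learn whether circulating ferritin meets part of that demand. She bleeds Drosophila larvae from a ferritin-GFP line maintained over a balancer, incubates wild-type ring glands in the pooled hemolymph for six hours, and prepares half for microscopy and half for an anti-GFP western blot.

The balancer is the revealing detail. Tagged homozygotes die, so these donors build mixed cages, probably with only a few GFP subunits around as many as 4,500 iron atoms. Dividing tags by atoms gives roughly 1:1,000, against 1:1 for fly transferrin. Both her assays could miss substantial delivery. The tag might also interfere with receptor contact, although neither explanation for a blank result is proven.

A better experiment lets a starved gland report the arrival of iron. Knocking down AGBE in the gland preserves trafficking while causing red-fluorescent heme precursors and Alas mRNA to accumulate. Culture such glands, attached to the brain, in Schneider's medium plus hemolymph for one to two days. Both markers should drop below medium-only levels if iron is delivered.

To attribute recovery to ferritin, show that it depends on donors having eaten iron, continues when their transferrin-1 is depleted, and cannot be mimicked with ferric ammonium citrate. Then inject iron-starved second instars with loaded ferritin, which should outperform empty ferritin, denatured ferritin, free iron, and buffer. Such evidence supports a supply role without demonstrating uptake by healthy glands.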